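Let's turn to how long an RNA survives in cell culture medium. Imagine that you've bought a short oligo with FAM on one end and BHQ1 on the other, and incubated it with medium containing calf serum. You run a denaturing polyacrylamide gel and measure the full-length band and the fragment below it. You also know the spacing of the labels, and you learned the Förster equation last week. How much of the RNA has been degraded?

You'll be tempted to calculate the quenching and scale up the full-length band. That could make your RNA look far more stable than it is. During electrophoresis, BHQ1 can lose most of its effect, probably through chemical change, and intact molecules can be over half as bright as fragments. Cuvette measurements miss this too. We don't know how much it varies between probes, so load equal amounts of digested and intact oligo. Their intensity ratio, digested over intact, is your multiplier. Apply it to the full-length band, then take the fragment's share of the total.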